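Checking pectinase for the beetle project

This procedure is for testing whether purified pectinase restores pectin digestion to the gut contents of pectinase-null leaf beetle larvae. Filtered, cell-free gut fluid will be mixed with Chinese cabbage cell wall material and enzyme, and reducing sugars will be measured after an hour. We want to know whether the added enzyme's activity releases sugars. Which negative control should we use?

Use fully inactivated, boiled pectinase as an ordinary negative control. Inactive protein complicates feeding experiments, where it partly rescues the survival of living pectinase-null larvae. This reaction contains only cell-free fluid and substrate, so nothing can gain nourishment or eat more, and there is no partial rescue to plan for.

1. Split one enzyme stock into two portions, so that the test and control contain the same buffer and protein mass.
2. Boil one portion in a capped tube, cool it, and confirm on pectin that it is inactive. Residual activity would shrink the measured difference.
3. Add equal volumes of active or boiled enzyme to replicate tubes made from one pool of gut fluid and substrate. Pooling keeps background sugars alike.
4. Sample at the start and after incubating the tubes together for an hour. The first reading accounts for reducing material already present.
5. Convert the readings with a galacturonic acid standard curve, so that runs share a scale.
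6. Subtract the change in the boiled tubes from the change in the active tubes, and report the difference as sugar release due to the added activity.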